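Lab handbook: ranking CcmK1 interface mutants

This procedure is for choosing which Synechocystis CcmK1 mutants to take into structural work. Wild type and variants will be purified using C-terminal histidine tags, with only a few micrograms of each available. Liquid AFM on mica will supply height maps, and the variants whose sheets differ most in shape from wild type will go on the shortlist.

1. Leave the same tag on every sample, including wild type. Tagged wild type forms dished mosaics. Routine cleavage makes it require magnesium and about eightfold more protein, and the resulting flat reference would hide mutations that abolish dishing.
2. Apply 50–100 ng in 2 μL of 10 mM phosphate, 300 mM NaCl, pH 6.5, without magnesium, for 15–30 minutes. Phosphate supports extended mosaics, and deposition is better below pH 7.
3. Profile unfixed samples from individual scans. Glutaraldehyde lowers coverage, and patches change between passes.
4. Before ranking, compare tagged and cleaved wild type in that buffer at 60 and 500 ng, with and without 5 mM MgCl₂. If both assemble in a matched condition and only the tagged form curves, report both. If load or magnesium flattens the tagged form, call the ranking condition-dependent.
5. Score flat variants as having lost dishing on mica. They have not necessarily lost native curvature, since the tag may help bend a naturally flat sheet.
6. Send shortlisted variants and wild type, untagged, for cryo-EM.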